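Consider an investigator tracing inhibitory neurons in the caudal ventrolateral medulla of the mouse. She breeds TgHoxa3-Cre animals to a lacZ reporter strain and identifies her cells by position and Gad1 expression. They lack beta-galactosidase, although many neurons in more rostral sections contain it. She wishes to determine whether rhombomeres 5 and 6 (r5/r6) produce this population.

Conventionally, unlabeled cells are assigned to other segments, but TgHoxa3-Cre also leaves caudal r6 unlabeled. Excluding r5/r6 requires a driver covering both segments fully, such as MafB-Cre.

Cross MafB-Cre, TgHoxa3-Cre and Egr2-Cre (r3 and r5) individually to the same reporter, verify their embryonic domains, and compare the proportions of target neurons labeled. Cells from r5 are marked by all three, and cells from rostral r6 by the first two. Marking by MafB-Cre alone suggests caudal r6, barring late Cre expression. With coverage verified, absence of MafB-Cre labeling supports another birthplace.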